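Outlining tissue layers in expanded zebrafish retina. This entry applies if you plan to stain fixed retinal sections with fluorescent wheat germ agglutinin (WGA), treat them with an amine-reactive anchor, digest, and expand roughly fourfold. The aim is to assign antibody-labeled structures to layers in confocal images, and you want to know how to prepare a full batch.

Test the WGA channel in expanded gels before committing the batch. In fixed mouse brain, WGA signal is poorly retained by standard anchoring, so a vivid unexpanded section guarantees nothing.

Prepare three adjacent sections. Give the first your normal stain. Give the second biotinylated WGA and then streptavidin acrylamide, washing after each and avoiding free biotin. Anchor, gel, digest and wash it, then incubate overnight with a biotin dye, wash and expand. Treat the third like the second but omit WGA, to expose endogenous biotin and nonspecific binding. Image them at the same settings.

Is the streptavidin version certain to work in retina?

No. It gives brighter signal in mouse brain, but results differ between labs, and neither the loss nor the remedy is established for fish retina. Your three sections will tell you.

If the normal stain shows the layers, keep it. If both stains are weak, check staining and penetration before gelation. If the normal stain is weak and the second section is clearly brighter than the other two, change to streptavidin anchoring.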